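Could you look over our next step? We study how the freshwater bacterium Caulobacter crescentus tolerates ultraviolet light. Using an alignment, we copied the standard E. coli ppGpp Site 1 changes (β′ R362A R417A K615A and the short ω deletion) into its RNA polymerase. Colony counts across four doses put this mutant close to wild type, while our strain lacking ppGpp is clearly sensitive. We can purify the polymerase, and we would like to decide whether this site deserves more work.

Build a guanine-pocket mutant and verify that it has lost binding before you drop this site. The allele you copied rests on low-resolution structures and chiefly removes phosphate contacts. In E. coli it gives a misleadingly mild damage phenotype, while removing base recognition gives nearly ppGpp-null sensitivity.

1. Use the E. coli elongation complex structure to locate your equivalents of β′ K615, I619, D622 and Q623. If they are conserved, change all four to alanine and leave ω alone. Whether this works in Caulobacter needs testing.

2. Assemble elongation complexes with wild-type polymerase and each mutant. Mix increasing concentrations with 0.1 µM radiolabeled ppGpp, watching for precipitation, and spot onto nitrocellulose. Fit fraction bound = Bmax × C/(Kd + C), where C is complex concentration. You need clear wild-type binding and its loss in the pocket mutant.

3. Rerun your ultraviolet doses, adding the pocket mutant in both normal and ppGpp-null backgrounds. Sensitivity beyond that of the null would point to a separate polymerase defect.

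If a verified nonbinding mutant still survives well, you can reasonably turn to other targets.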